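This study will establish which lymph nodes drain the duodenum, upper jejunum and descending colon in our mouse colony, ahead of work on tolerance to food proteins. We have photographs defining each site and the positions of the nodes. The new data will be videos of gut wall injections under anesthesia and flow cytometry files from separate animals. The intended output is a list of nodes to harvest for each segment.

**Tracer.** Assignments will use black Chinese calligraphy ink (AMI), which stays local and reaches the node within seconds. This choice determines whether the videos can be interpreted. India ink and graphite form deposits without visible drainage and would produce false negatives. Evans blue and Chicago blue at 2% drain but spread along the gut, lymphatics and nodes, and would make each territory look too broad.

**Qualification.** The ranking is qualitative, covers one brand of each ink and establishes no optimal dilution. We will therefore test our bottle as supplied in the ileum. It passes if the deposit remains compact and both a lymphatic and a node darken within one minute.

**Acquisition.** With the nodes visible and recording under way, we will insert a 29G needle horizontally, bevel up, and inject 10 µl. We will follow the filling vessel and photograph the field at one minute.

**Validity.** An injection counts only if it raises a small subserosal pocket, showing that the lumen was avoided. Good pockets without drainage will prompt a change of ink before any conclusion about the operator or the anatomy.

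**Scoring.** A node will be assigned when a darkened lymphatic links it to the deposit. The four small-intestinal nodes will be numbered from proximal to distal. We expect the duodenum to reach the first, the upper jejunum the first and second, and the ileal pilot the fourth. The descending colon should reach the caudal node. Departures will be reviewed on video for leakage or a misplaced injection.

**Confirmation.** Separate mice will receive fluorescent antigen at the same sites. After 24 hours, each node will be analyzed individually by flow cytometry, since pooling can weaken the signal roughly fourfold. An assignment is confirmed when labeled dendritic cells are confined to the mapped nodes.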